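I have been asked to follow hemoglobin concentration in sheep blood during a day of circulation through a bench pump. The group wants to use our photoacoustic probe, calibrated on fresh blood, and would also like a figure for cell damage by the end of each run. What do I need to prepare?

Ordinarily I would apply the fresh-blood calibration throughout, but that assumes released hemoglobin signals just as it did inside cells. In concentrated human suspensions in vitro, substituting spun lysate lowers apparent total hemoglobin, T, about one for one, up to 30%. There, 1 − T/T0 against the unlysed baseline approximates the lysate fraction.

I can't simply borrow that rule. Mine are sheep cells, and the spin may have removed hemoglobin that my loop will retain, so I could underestimate damage.

I'll freeze-thaw some blood, confirm lysis under the microscope and mix all of it 30:70 with intact blood. An assay that lyses every cell must show the same hemoglobin as the unlysed control. I'll compare normalized 700 and 905 nm amplitudes in three preparations at matched oxygenation, temperature, stirring and geometry. A 30:70 saline dilution must read clearly lower.

If the lysate also reads lower, I'll stop calling T hemoglobin, try a lysis curve from unspun standards and validate it against free hemoglobin in pumped samples. If only saline does, I'll keep the calibration up to 30% lysis and measure damage from the supernatant.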